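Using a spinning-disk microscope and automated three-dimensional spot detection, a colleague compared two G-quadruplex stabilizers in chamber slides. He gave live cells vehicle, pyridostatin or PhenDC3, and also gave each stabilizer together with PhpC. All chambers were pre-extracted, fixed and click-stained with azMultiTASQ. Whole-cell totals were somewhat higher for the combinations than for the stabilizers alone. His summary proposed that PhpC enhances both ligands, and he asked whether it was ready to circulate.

The summary should wait, because no chamber shows what PhpC does alone. With this preparation it can increase foci without any stabilizer, slightly in the nucleus and roughly four- to fivefold outside it. Counting in three dimensions does not remove that contribution. His higher totals could consist of a raised background plus a much reduced ligand response.

The repeat needs vehicle (V) and PhpC-only (P) chambers alongside ligand-only (L) and combined (PL) chambers for each stabilizer. PhpC should go in first, at 20 µM, with the ligand following an hour later for a further four hours. Because PhpC binds weakly, each ligand belongs at the smallest subtoxic concentration that consistently adds foci, starting from 2 µM for pyridostatin. The extracted, fixed cells then receive 20 µM azMultiTASQ for an hour, followed by the click dye.

He should split each cell volume into nucleus and cytoplasm, discard nucleoli, and use unchanged detection thresholds throughout a run. Barely visible control cells can be outlined by hand.

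The deciding comparison is between the two rises, PL/P and L/V. For every ligand, compartment and independent run, he should use mean counts to form R = (PL/P)/(L/V), then test log R across runs. A clear ligand-only increase with R under one points to suppression, even when PL is the highest count on the slide. Lack of significance between PL and P would not establish it.

To exclude an effect of the larger denominator alone, he should present P/V and show that the absolute gain PL − P is less than L − V. He should also examine the stacks for touching foci counted as single objects.

The baseline increase is unexplained and the evidence for suppression is sparse. Running the same groups with γH2AX, using about 10 µM pyridostatin if necessary, would give him an independent check.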